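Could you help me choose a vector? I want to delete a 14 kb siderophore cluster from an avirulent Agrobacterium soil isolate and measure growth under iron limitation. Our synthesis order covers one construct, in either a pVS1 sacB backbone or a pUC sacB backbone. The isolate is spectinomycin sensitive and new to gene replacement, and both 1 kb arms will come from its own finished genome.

Mismatched arms are the usual fear with a wild isolate, but using its own sequence disposes of that. What concerns me is having one attempt in a host whose recombination is untested. DNA that isn't copied must integrate quickly or be lost, leaving nothing for counterselection or extra screening to find. The pUC plasmid is such a donor here, and some Agrobacterium strains give no crossovers with them. We can't say why or predict which, so your whole order could be wasted.

Choose pVS1, without T-DNA borders. Replication should improve the odds, although supporting experience is sparse. Because unrecombined plasmid also confers resistance, add eforRed to the backbone, and put sfGFP with spectinomycin resistance between the arms, inside FRT repeats. Grow eight transformants individually overnight in drug-free broth before plating on iron-supplemented M9 with spectinomycin and 10% sucrose. Restreak the green colonies, discard any that turn red, and confirm the rest by PCR from outside both arms. Flp can then remove the markers.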